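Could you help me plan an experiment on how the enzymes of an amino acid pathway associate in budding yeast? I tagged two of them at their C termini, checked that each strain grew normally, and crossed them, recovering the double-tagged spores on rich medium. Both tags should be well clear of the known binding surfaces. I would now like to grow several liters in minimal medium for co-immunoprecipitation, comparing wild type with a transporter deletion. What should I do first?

First find out whether the double-tagged strains can make that amino acid. Rich medium has supplied it so far, and healthy parents show only that each tag is tolerated alone.

Your tag placement cannot guarantee function either. Arg5,6 is cut into a kinase and a reductase, so its C-terminal tag should miss the kinase that binds Arg2. Even so, combining it with an otherwise harmless C-terminal Arg2 tag can cause arginine auxotrophy. If that is your pair, assume the wild-type version needs arginine until you show otherwise.

1. Put together untagged, both single-tagged and double-tagged strains in each of your backgrounds. One cannot vouch for the other. Loss of the transporter Sam5, for instance, can relieve the defect I described while making tagged Arg7 with tagged Arg5,6 fail.
2. Wash the cells, bring them to roughly OD 0.5, and spot a tenfold series on rich medium, minimal medium, and minimal medium containing the product. For arginine, use 1 mM.
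3. See whether only the double fails on minimal medium. Rescue by the product places the fault in your pathway. If it takes a complete amino acid mix, drop each one in turn, then check that the required ones work together.
4. Run a small liquid minimal culture and compute doublings as log2(final OD / starting OD). Dilute it again to see whether growth persists, because the first one or two doublings may come from stores.
5. Check independent spores, or see whether the defect follows both tags through your cross.
6. Scale up if the pair passes in both backgrounds. Otherwise, pull down from single-tagged strains, or relocate or swap a tag and retest. Feeding the product would give you a pellet with the pathway still defective.

Many pairs pass. The arginine example rests on plate growth in one background, with assembly disruption only inferred, so let your own plates decide.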